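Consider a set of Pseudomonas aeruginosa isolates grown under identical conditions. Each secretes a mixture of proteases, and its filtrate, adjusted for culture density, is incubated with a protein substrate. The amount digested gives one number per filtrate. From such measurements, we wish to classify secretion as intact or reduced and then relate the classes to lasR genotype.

The customary approach measures "total protease" on dyed hide powder and validates it with one reference mutant, but this can classify deficient isolates as intact.

To see why, approximate the signal as S = R + U, where R depends on LasR and U is whatever persists without it. The mutant-to-parent ratio is then U/(R + U). Both terms depend on substrate and strain. Wherever U dominates, the ratio approaches one, and a small ratio in the reference strain places no bound on it elsewhere. Hide powder gives high ratios in some clinical backgrounds. Proteases outside LasR control could be responsible, although that is untested.

We therefore need substrates for which R dominates. Casein clearing reflects LasR-regulated AprA, LasB and protease IV, and elastin digestion mainly reflects LasB. For these, expect ratios of roughly a third or less.

Accordingly, assay each filtrate on milk agar and Elastin-Congo Red, calibrate with wild-type dilutions, and set thresholds between proficient and deficient controls. Assign reduced when both are low, regardless of hide, and intact when both are retained. Repeat splits. Because few backgrounds have been examined, check the ratios in clinical control pairs.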